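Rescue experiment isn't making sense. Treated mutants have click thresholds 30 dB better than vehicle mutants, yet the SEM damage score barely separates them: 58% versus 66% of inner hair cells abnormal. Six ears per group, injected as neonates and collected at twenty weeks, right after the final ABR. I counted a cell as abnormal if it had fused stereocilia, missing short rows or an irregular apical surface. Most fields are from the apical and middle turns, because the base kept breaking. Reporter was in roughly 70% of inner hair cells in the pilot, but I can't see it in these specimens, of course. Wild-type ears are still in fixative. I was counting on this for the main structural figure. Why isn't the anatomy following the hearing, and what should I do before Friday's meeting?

I suspect your score is hiding the difference. An irregular apical surface can reflect drying or normal appearance at twenty weeks, inflating both groups. In wild-type FVB/NJ mice, the cuticular plate can enlarge and form a small knob by about four months, resembling pathological swelling by SEM. Other backgrounds need checking. An all-or-nothing call also counts partly rescued cells as failures.

Sampling comes next. Mouse click thresholds mainly reflect the most sensitive region, often around 8 to 16 kHz, and a minority of working cells can support them. Your fields pool regions and mix transduced with untransduced cells. Alternatively, the benefit may come from outer hair cells, or from restored function without bundle repair.

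Before Friday, process the wild types, which need to be age-matched, using the same protocol. If their surfaces are irregular too, that criterion can't isolate the mutation's effect. Meanwhile, rescore blind with fusion, short rows and surface recorded separately, split by turn, since bundles may track hearing better. Plot each ear against its threshold, and check outer hair cells in the same images. Practise the base on a wild type, with longer EDTA decalcification if the bone is still hard.

At the meeting, lead with the hearing rescue and show both scores, labelling the new one exploratory. Hold off on promising the SEM figure. Ambiguous bulges can be checked later by transmission EM: a normal older plate stays uniformly dense, while a damaged one may be discontinuous or displaced. If bundles still don't separate, use phalloidin and reporter staining in spare or new ears to compare transduced cells with their neighbours, adding tone ABRs in the next cohort.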